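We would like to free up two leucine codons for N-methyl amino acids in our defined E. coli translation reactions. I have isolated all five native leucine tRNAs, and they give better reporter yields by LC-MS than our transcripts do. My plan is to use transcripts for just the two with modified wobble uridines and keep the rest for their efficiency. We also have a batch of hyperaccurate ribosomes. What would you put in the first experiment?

Use transcripts for all five, and run them on the hyperaccurate ribosomes. The efficiency you value in the native tRNAs also helps them steal codons from weaker transcripts. Your ribosomes will stop a wobble G from reading A, but a wobble C can still do so. Expect your proposed mixture to behave much like a fully native set, although few hybrids have been examined and you can test yours alongside.

For that first experiment, attach a different leucine isotopologue to each tRNA. Check that the charged forms are equally abundant by derivatization, nuclease P1 digestion and mass spectrometry. Run six reporters, one per codon, at 37 °C for 30 minutes with roughly 5 µM of each tRNA and no free leucine or leucine synthetase. Remove isotope overlap between peaks within four daltons, express each as a fraction of their sum, and choose codons with one dominant reader.

Then test the N-methyl residues together at 10–15 µM per tRNA, increasing any outcompeted one toward 30 µM. Budget for perhaps a quarter of canonical yield.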